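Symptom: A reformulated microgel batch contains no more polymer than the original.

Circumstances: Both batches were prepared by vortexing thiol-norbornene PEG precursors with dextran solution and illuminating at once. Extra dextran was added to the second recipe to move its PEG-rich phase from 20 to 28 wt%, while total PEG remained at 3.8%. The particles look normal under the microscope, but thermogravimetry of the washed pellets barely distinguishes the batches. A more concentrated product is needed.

Likely cause: With immediate curing, pellet content follows total PEG, which did not change. Agitation probably evens out the phases partially, so the equilibrium tie-line is a poor predictor.

Remedy: Make several batches spanning roughly 2.2–5.3% total PEG, all comfortably two-phase and mostly dextran-rich by volume. Wash, swell and pack them identically. Plot pellet polymer fraction against total PEG, fit a line with an intercept, and read off your recipe. Expect a less than proportional gain. Standardize a brief interval before illumination, as prolonged standing increases content but costs yield.

Check: This rule rests on few formulations, so test your chosen recipe before scaling up.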